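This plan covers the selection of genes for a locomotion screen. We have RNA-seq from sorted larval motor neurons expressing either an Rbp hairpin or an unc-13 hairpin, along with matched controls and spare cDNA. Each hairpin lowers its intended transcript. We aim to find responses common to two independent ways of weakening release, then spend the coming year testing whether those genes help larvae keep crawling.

The shortlist depends on the two perturbations being independent, so we will test that first. Rbp RNAi can cut unc-13 transcript by about half, with protein loss approaching that of direct knockdown. Both hairpins can also lower cac and Rim. Shared responses might therefore reflect the same missing proteins, however specific each hairpin's sequence appears.

Before intersecting gene lists, we will estimate fold changes and confidence intervals for Rbp, unc-13, cac and Rim in both genotypes. Absence from a significant-gene list will not count as preservation. The interval must exclude a decrease that we define beforehand as meaningful. We will verify losses by qPCR and by summing antibody signal inside individual Brp puncta.

If the losses overlap, we will label the shared genes as responses to overlapping, combined perturbations. Candidates will be called general responses to weak release only after they also respond to a perturbation shown to spare those partners. This coupling is known from only one neuron class, so our own measurements will decide which label applies.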